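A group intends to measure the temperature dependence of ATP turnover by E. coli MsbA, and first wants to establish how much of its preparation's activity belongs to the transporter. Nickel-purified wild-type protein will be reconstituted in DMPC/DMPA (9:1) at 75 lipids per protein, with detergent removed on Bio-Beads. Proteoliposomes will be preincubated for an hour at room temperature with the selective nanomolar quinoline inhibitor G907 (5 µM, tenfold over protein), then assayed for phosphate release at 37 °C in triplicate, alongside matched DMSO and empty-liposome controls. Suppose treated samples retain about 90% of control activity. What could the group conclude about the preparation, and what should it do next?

Tenfold excess at 5 µM puts the protein at 0.5 µM and the lipid near 38 µM. There is ample G907 on paper, but it must get from the DMSO stock through water and into the bilayer, because its pocket lies within MsbA's transmembrane region.

Simple dilution into lipid is an unlikely obstacle, since complete uptake would give roughly one inhibitor per eight lipids, right beside the target. Bio-Beads could adsorb it, but only if they were still present. Entry is more doubtful. DMPC melts near 24 °C and DMPA raises the transition, so the preincubation probably takes place with largely gel-phase membranes. A hydrophobic compound could spend that hour aggregating or sticking to the tube, and warming to 37 °C may not recover it in time. Even G907 that arrives must bind a particular conformation, so nanomolar potency elsewhere need not hold in this crowded, short-chain bilayer.

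The phosphate has several possible origins too. Empty liposomes account for spontaneous hydrolysis and lipid-derived background, and matched DMSO accounts for solvent effects. Neither contains the other ATPases that can accompany a nickel purification, and neither shows that MsbA was inhibited. Retaining 90% of activity thus fits both a heavily contaminated preparation and a clean one that responds poorly to G907 under these conditions. The group could not conclude that only 10% belongs to MsbA.

More inhibitor or a warmer preincubation might help, but another negative would be equally ambiguous. Inhibition in detergent would not give the fraction in liposomes, because reconstitution changes both turnover and which proteins remain.

The group should purify and reconstitute a catalytically impaired mutant, such as E506Q, exactly as for wild type, and compare activities at matched MsbA loading, which removes drug delivery from the question. If the mutant falls near background, most activity is reasonably assigned to MsbA and the temperature series can proceed. If it retains much of the activity, contamination is likely, and they should add a size-exclusion step before measuring temperature dependence.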